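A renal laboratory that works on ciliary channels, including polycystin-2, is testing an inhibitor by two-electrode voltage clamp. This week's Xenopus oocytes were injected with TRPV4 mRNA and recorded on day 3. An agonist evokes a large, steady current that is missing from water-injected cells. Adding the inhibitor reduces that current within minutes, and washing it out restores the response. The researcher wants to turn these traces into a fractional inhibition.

At fixed voltage, measured current is I = B + NPi, where B is background, N counts surface channels, P is open probability and i is single-channel current. Inhibition is measurable only when NPi stands clear of background.

Wild-type polycystin-2 fails that condition at days 3–5, which is why it calls for about 90 ng of mRNA and a week's incubation. These cells express TRPV4 and already respond strongly, so day 3 serves.

Subtracting B isolates the channel term, giving inhibition = 1 − (I_drug − B)/(I_before − B). Take B from identically treated water controls and calculate as usual.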